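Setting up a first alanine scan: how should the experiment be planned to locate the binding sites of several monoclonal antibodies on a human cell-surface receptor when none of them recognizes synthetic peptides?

I'd make single alanine mutants of the full-length receptor, express them in mammalian cells and measure antibody binding by flow cytometry. The peptide results suggest conformational epitopes, so the design must distinguish lost contacts from misfolding.

1. Narrow the search first. Cross-compete the antibodies to group them, and locate their domains by swapping in segments from an ortholog they don't bind.

2. Choose exposed residues from a structure or AlphaFold model, typically 50 to 100 for one domain. Leave disulfide cysteines alone, and initially skip glycines, prolines and glycosylation sites. Change native alanines to serine.

3. Put an extracellular tag away from the target region, after any signal peptide, to measure surface expression independently. Sequence every construct.

4. Transfect a receptor-negative line, such as HEK293T or CHO, using about 100 ng DNA per well in 96-well plates. Include wild type and empty vector on each plate, and stain unfixed cells after 24 to 48 hours. Detach with EDTA, since trypsin can destroy epitopes.

5. Titrate each antibody on wild type, then screen near its half-maximal binding concentration, because saturation hides modest affinity losses.

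6. Subtract background, normalize to the tag and express binding relative to wild type. A reasonable hit falls below 20 to 30% for one antibody while a noncompeting antibody stays above 70%. Loss of all antibodies usually means misfolding. If your antibodies all compete, use ligand binding as the folding control. If you screen by lysate ELISA instead, retest mutants on cells before calling them folded, since solubilized protein may retain binding that is lost in the membrane.

7. Repeat hits in three independent transfections and map them onto the structure. Expect a few critical residues forming a patch, smaller than the full footprint.

If an antibody gives no hits, try its Fab fragment or substitute arginine or glutamate, since bivalent binding often tolerates a single alanine. If you can purify the ectodomain, hydrogen-deuterium exchange is a good alternative for locating the region, while cryo-EM of a Fab complex can show the whole interface.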